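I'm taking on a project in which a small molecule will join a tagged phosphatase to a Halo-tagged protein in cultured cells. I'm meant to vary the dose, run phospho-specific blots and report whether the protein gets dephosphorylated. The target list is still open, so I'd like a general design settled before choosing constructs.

What could make my band fainter? Either the protein carries less phosphate or there is less protein, and a housekeeping control won't separate the two. Protein loss is real for TFEB-Halo in U2OS cells: escalating HDPIC or PhosTAC7 to recruit dTAG-PPP2CA drains the target without making it migrate faster, as dephosphorylated TFEB would. If TFEB makes my list, it gets the bromoTAG/dTAG system and BDPIC.

For other Halo fusions, that depletion isn't established, so each earns its place through two tests. In the first, I leave out the tagged phosphatase and compare vehicle with the maximum planned dose over the planned time. I sum every target band and any smear on a single blot, relative to a loading control, to see whether the compound lowers abundance without recruitment.

In the second, I compare active and inactive phosphatase (H118Q for PPP2CA), each with and without compound, calculating phospho-signal divided by total target. I'll adopt pairings that preserve the protein and give a shift or lower ratio only with compound and active enzyme together.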